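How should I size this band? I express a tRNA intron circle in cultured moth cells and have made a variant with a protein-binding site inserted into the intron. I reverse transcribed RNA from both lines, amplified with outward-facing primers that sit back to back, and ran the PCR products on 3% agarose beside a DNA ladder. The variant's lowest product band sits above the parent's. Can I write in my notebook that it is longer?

Yes, and you can size it against your ladder in the ordinary way.

A slow band is ambiguous when the molecule in the gel is the RNA circle itself. Small circles may stay partly folded even in urea, and a few substitutions can slow one without changing its junction. In that case you would need junction sequences before saying anything about length or cleavage.

You loaded PCR products, though. These are linear, double-stranded DNA, which inherits neither the fold nor the modified bases of its RNA template. On agarose, their migration is a good guide to length.

Plot the logarithm of each nearby marker's length against the distance it traveled, fit a line, and read off both products. Use the lowest specific band in each lane, because reverse transcriptase can go around a circle repeatedly and produce higher bands spaced one circle length apart. Subtract the parent's size from the variant's and compare the difference with your insert. Record it as approximate, since agarose will not resolve single bases.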